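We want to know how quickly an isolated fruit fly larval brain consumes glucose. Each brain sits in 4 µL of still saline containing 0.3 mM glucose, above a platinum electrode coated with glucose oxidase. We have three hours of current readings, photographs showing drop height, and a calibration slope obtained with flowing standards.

Start from what generates the current. The enzyme makes hydrogen peroxide, which the platinum oxidizes. In still saline, peroxide can linger for hours, so dividing current by slope can overstate glucose and hide consumption.

Some setups escape this. Direct conversion is reasonable if, under your conditions, an enzyme-free electrode shows little signal and brain-free drops read correctly after allowing for evaporation.

Otherwise, track two amounts. Enzyme and brain both remove glucose g, so dg/dt = −kg, with k = kE + kS. Peroxide p is made and cleared, so dp/dt = kE·g − kP·p.

Background-subtracted current I follows p/V, where V is drop volume. Hence y = I·V/V0 follows p, and integration gives

y = a·exp(−kP·t) + c·exp(−kt).

Measure kP by stopping flow on peroxide alone, then fit k. A thin coating collecting half its peroxide yields one electron per glucose, so kE ≈ S/(F·V0), with slope S and Faraday's constant F. Starting from concentration C0, the brain consumes (k − kE)·C0·V0·exp(−kt).

This assumes good mixing, linear response, and first-order uptake. It lacks independent validation, so assay harvested drops too.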